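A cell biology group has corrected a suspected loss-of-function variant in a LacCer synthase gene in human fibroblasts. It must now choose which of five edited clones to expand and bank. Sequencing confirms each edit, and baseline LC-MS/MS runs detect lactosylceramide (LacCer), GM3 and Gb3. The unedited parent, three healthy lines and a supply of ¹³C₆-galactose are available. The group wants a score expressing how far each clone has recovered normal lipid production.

The usual design would lower glucose to protect the tracer from dilution and count M+6 LacCer. It loses signal twice, because low-glucose and glucose-free media reportedly yield much less labeling, and most labeled LacCer is heavier than M+6.

A recovery score depends on labeled amount, which scales roughly as synthesis rate × labeling probability × time. Glucose withdrawal helps only if the probability rises by a larger factor than the rate falls. Galactose enters through a separate pathway, whereas glucose supports energy, ceramide and sialic acid production. The loss can therefore outweigh the gain, although this mechanism is unproven.

Now let a and b be the chances that LacCer's galactose and glucose residues are labeled. Assuming independence, M+12 has probability ab, and M+6 has probability a(1 − b) + b(1 − a). Counting only M+6 assumes b = 0, but epimerization labels UDP-glucose. Even in high glucose, expect M+12 to make up over 70% of labeled LacCer and GM3. Finally, some new LacCer becomes GM3 or Gb3, so those must count too.

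1. Seed about 100,000 cells per well in 12-well plates.
2. The next day, supply fresh growth medium with 25 mM glucose and 2.5 mM tracer, without starvation.
3. Harvest at 7, 24 and 38 hours, extracting 30–50 µg of protein per sample with internal standards.
4. Set singly charged precursors to unlabeled m/z + 6.02 × n. Use n = 1 and 2 for LacCer and GM3, and 1 through 3 for Gb3.
5. Sum these amounts per milligram of protein to obtain S. Verify that S climbs and that M+12 dominates labeled LacCer and GM3.
6. Provided the parent is clearly deficient, calculate recovery at matched times as (clone S − parent S)/(mean healthy S − parent S).

Favor clones within the healthy range, remembering that S reflects relative incorporation. The medium advice has only qualitative support. To check it, compare labeled amount and fraction after 24 hours at 0, 5 and 25 mM glucose with equal tracer.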